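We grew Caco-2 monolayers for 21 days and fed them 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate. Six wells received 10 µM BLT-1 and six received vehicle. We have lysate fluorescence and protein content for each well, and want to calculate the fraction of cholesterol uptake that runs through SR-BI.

Write the signal as R + P, receptor-mediated plus other entry. Complete, specific inhibition gives treated/vehicle = P/(R + P). Both terms depend on the probe. If NBD largely bypasses SR-BI, this ratio approaches one, as expected here, however many wells you average.

Repeat with 21-methylpyrenyl-cholesterol and calculate 1 − treated/vehicle, expecting above 0.6.

Passive NBD entry is only inferred, and laboratories disagree: high-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can lower uptake. Check carriers, ezetimibe and SR-BI or NPC1L1 knockdown before treating NBD as passive.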